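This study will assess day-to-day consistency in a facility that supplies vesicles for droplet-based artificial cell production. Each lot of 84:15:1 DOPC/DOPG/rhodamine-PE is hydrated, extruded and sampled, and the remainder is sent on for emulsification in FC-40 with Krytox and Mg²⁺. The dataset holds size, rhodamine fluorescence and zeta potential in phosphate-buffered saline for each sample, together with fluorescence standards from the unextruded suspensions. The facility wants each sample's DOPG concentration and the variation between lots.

Assign every sample its weighed composition, including 15 mol% DOPG. The sampling point justifies this: the material has undergone only hydration and extrusion, neither of which measurably changes these lipid proportions.

That assignment would fail for vesicles collected after fusion in fluorinated-oil droplets and release. Those retain DOPC and rhodamine-PE only around a third as well as DOPG, which can more than double the DOPG share and makes dye-based estimates too low. Such material calls for LC-MS retention measurements, an adjusted starting mix and confirmation of the product. Our aliquots were withdrawn before any oil was added, so no retention factor will be applied.

The analysis will proceed in this order.

1. Subtract buffer blanks, and fit fluorescence against total lipid for the standards. Use only the linear range, with samples and standards read under matching conditions.
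2. Read each sample's total lipid from that line and multiply by its dilution factor. The dye is a suitable tracer because its ratio to the other lipids has been preserved.
3. Multiply total lipid by 0.15 to obtain DOPG concentration. General losses during extrusion are already captured by the fluorescence.
4. Average technical replicates within each lot, so that the lot is the unit of analysis.
5. Report the mean and standard deviation across lots for DOPG concentration, diameter and zeta potential. Add coefficients of variation for concentration and diameter.
6. Plot each quantity against preparation date. For unusual lots, review pipetting records, buffer conductivity and the extrusion membrane. Exclude a lot only for a documented fault, and show the summary with and without it.

Conclusions will apply to the extruded vesicles as supplied. The report will state the sampling point, so that readers do not carry the 15% figure over to the artificial cells made from them.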